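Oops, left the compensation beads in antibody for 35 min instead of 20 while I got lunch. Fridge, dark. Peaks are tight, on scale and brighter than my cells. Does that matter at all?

No, your beads are fine to use. An extra 15 minutes in the cold and dark just lets binding get a little closer to saturation, without changing the fluorophore's spectrum. Tight peaks that are on scale and brighter than your cells are exactly what you want, so run compensation as usual.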